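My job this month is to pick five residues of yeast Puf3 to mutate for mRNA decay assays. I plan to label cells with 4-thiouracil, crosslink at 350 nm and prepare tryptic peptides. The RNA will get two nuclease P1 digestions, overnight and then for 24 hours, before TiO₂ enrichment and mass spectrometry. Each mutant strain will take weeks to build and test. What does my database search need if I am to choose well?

I should search for +385.9916 Da as well as +306.0253 Da. My instinct is to enter only the lighter mass, 4-thio-UMP minus H₂S, since P1 leaves 5′-monophosphates. But with this preparation the adduct identified most often has a second phosphate, mainly on the nucleotide. Leaving it out could cost me good candidates.

I'll allow two missed trypsin cleavages, as most crosslinked peptides have one or two. I can't assume how much the added mass will gain me overall, so I'll search with and without it at a 1% false discovery rate and inspect the fragment coverage of new matches.

I also need to avoid mutating a phosphorylation site by mistake. If fragments put the extra phosphate on a serine, threonine or tyrosine other than the crosslinked residue, I have a crosslinked phosphopeptide. If they can't place it, that candidate waits until I've compared lambda phosphatase and mock treatments.

If the heavier mass brings nothing convincing, I'll drop it for this dataset. Otherwise it stays, and I'll choose my five from the best-localised sites of both adducts.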